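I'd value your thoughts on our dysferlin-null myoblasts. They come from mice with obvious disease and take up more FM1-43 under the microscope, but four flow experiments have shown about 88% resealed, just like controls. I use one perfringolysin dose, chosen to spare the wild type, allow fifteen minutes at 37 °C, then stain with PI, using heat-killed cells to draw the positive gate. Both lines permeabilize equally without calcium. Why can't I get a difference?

I suspect your gate is counting leaky cells as resealed. Heat-killed cells stain far more brightly than partly repaired ones. Regate your existing files just above the negative peak of PI-stained, toxin-free cells, and compare the dim fraction and median PI between lines. Partial defects don't show this way in every system, so check your overlaid histograms for a shifted dim peak or an intermediate population.

Your conditions also favour a tie, because a gentle dose and fifteen minutes let slow repairers catch up, whereas FM1-43 records leakage as it happens. Try one, two, four and eight times the dose, stopping on ice at 1, 2, 5 and 15 minutes before adding PI. Keep the floaters and add counting beads to catch cell loss.

If the lines still match, dysferlin may matter more for tears than for toxin pores. Switch to laser or glass bead wounding, ideally in myotubes, where wild-type cells express much more dysferlin.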